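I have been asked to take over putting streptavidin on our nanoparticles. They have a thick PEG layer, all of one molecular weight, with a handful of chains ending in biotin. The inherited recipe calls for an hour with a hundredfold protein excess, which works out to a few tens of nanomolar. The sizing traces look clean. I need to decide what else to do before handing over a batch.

The single molecular weight bothers me. Real chains vary in length, so a rare biotin will usually lie beneath some of its neighbours. Its association constant could be just 10²–10³ M⁻¹s⁻¹, at least ten thousand times below the solution value.

What does that mean for my hour? Occupancy follows 1 − exp(−kCt), so it depends on absolute concentration. At 20 nM, I would fill a few percent of sites and leave most particles bare, however generous the excess sounds. Those clean traces would not warn me.

I will rebuild the layer with 5 kDa biotin tethers among 3 kDa chains, then drip particles into stirred protein at tenfold concentration steps reaching micromolar levels. After washing, I will compare initial capture on a biotin surface at equal particle concentrations, subtracting blocked-surface counts. I need a plateau well under the transport limit. Dividing each rate by that plateau estimates fractional loading, assuming a linear response.

The slowdown is poorly mapped across coatings, so I will test the inherited batch alongside mine.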